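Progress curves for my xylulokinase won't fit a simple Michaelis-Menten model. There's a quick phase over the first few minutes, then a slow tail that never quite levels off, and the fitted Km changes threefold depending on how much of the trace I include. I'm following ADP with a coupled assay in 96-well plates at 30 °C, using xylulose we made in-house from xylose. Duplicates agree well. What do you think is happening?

My best bet is leftover xylose in your xylulose. Isomerisation gives only about 15 to 20% xylulose at equilibrium, so plenty of xylose can survive purification. The fast phase would be xylulose being consumed, and the tail would be more forming through residual xylose isomerase, if you used it, or slow phosphorylation of xylose or another contaminant. Either makes the fitted Km depend on the time window.

Next most likely is background ADP production from contaminating ATPase, or drift from NADH oxidation. Less likely is the kinase slowing through product inhibition or instability.

One plate should separate these. Run the full reaction alongside wells without sugar, without kinase, and with pure xylose instead of your preparation. Also run xylose with a little of your preparation, and try your preparation after passing it through a 10 kDa filter. A tail without sugar means background, which you can subtract or reduce by further purifying the kinase. A tail that grows with added xylose and disappears after filtration means isomerase carryover, so filter the whole stock. A tail that survives filtration could still be isomerase, since traces may get through. To check, incubate some filtrate with fresh xylose in assay buffer without kinase for the full assay time, and see whether its xylulose content rises. If so, remove the enzyme another way, such as ion exchange, check xylulose recovery and retest. A rate with pure xylose suggests a side activity, so you need cleaner xylulose.

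Also convert the size of the fast phase into NADH consumed. If it scales with the amount of preparation but stays the same when you double the kinase, it measures your real xylulose concentration, which you should use in the fits. If it occurs without kinase, suspect ADP in the ATP or pyruvate in the PEP, and let that react before starting. If fresh kinase restarts the fast phase, suspect instability and try 0.1 mg/mL BSA.

For the next attempt, prewarm everything, start with kinase, and dilute it until the first 10% of conversion takes several minutes. Fit initial rates across about 0.2 to 5 times Km, checking that doubling the coupling enzymes changes nothing. If the tail persists, compare against a little commercial xylulose.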